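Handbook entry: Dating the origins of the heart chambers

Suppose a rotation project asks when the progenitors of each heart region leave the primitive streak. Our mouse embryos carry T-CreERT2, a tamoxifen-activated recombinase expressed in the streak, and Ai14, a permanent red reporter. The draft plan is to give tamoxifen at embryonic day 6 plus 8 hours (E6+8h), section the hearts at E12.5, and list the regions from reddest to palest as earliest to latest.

1. Replace the single dose with a series. In these embryos, E6+8h dosing marks most atrial and outflow tract muscle but only about a third of ventricular muscle, whose progenitors leave first. The draft ranking would run backwards.
2. Mate for two hours and call that E0, because the doses are only hours apart.
3. Gavage separate mothers at E6+8h, E6+21h, E7, E7+7h and E7+11h, so that progressively more cells escape labelling. Give 0.08 mg per unit body weight, presumably per gram.
4. Give another mother vehicle to reveal leakiness.
5. Stage parallel litters by morphology at dosing, since each age includes several stages.
6. Measure each region's labelled muscle fraction at E12.5. Whichever loses label first departed first. Expect largely unlabelled ventricles with E7+7h dosing.

A trainee asks, "Why do the first cells get less label, and would the reason change these steps?"

Probably it is because T and Cre levels are lower when they leave, though later cells might instead spend longer in the streak with active drug. Either way, cells that have switched T off escape a later dose, so run the series.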